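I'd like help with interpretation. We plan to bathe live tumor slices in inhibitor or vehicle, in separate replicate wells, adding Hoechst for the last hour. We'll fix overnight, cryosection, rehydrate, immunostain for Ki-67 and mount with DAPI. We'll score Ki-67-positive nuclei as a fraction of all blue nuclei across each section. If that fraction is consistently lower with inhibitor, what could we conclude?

A dye given to living tissue and read after wet processing makes me ask whether its position carries information. If it does, later movement can make unreached places look reached. Hoechst delivered in lanes, for example, can spread to all nuclei when cryosections are wetted, so those maps have to be photographed dry.

That error requires some nuclei that are supposed to stay unlabeled, and you have none. The well tells you which treatment a slice received, and blue simply means that a nucleus is present. Your DAPI will stain all of them, wherever the Hoechst goes.

Rehydrate, stain and image everything together as you intended. A consistently lower fraction would mean that the inhibitor reduces the share of Ki-67-positive cells, supporting lower proliferation in these slices.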